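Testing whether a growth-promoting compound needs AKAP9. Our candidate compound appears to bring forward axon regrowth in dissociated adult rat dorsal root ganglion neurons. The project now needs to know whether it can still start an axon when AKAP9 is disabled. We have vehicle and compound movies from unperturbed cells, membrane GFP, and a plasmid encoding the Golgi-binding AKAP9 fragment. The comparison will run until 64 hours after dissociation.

The usual approach is to displace AKAP9 with the fragment, but prolonged expression reduces viability. A dying neuron cannot respond to the compound, which would falsely suggest that the compound needs AKAP9.

1. Before plating, nucleofect membrane GFP with BFP-marked Cas9 targeting AKAP9, using 0.5–1 µg of each per million cells. Knockout acts soon enough to block initiation through 64 hours. Replace the medium after two hours.
2. Give vehicle or compound to both knockout and non-targeting cultures, so that each drug effect has its own baseline.
3. Stain spare dishes for AKAP9 and GM130 at 48 hours. Evidence for depletion is limited, and leftover protein could mimic rescue.
4. Film every 10–20 minutes from 24 to 64 hours, since axons normally emerge at 24–30 hours.
5. Score blind, dividing initiating neurons by viable, initially axonless neurons for each rat. List deaths and existing axons separately, because neither represents failed initiation.
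6. Compare compound responses only if survival matches across all four groups, as unequal losses would bias the answer.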